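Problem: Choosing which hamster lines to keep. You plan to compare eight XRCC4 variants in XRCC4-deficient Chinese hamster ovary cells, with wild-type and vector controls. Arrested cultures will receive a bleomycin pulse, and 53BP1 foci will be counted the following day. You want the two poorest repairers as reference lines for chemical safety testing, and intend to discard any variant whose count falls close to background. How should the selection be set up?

Discard nothing until every line has had a neutral comet assay. Selecting only for lasting foci risks throwing away the line with the most broken DNA.

That risk is real for TDP1 variants in quiescent human cells given camptothecin. H493R retains its foci and H263A largely loses them within a day, but comets at a twofold higher dose show H263A to be the more defective. Whether a hamster XRCC4 panel holds a similar surprise is something to settle at the bench, as follows.

1. Find one bleomycin exposure that gives both countable foci and measurable tails. Use it for both assays, with identical vessels and arrest conditions, so that the results can be compared directly.
2. Prepare all ten lines for both readouts. Do not reserve comets for those that look defective under the microscope.
3. Collect untreated cells, cells at washout and cells given 24 hours in drug-free medium.
4. Count foci in one set. Embed the other in agarose, lyse, and electrophorese at 0.5 V/cm for one hour in cold buffer containing 100 mM Tris and 300 mM sodium acetate at pH 8.3.
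5. For each line, check that tail moment rises with treatment, then see how far it returns towards that line's untreated level.

If foci vanish while tails remain, do not count on γH2AX staining to resolve the conflict, since those foci generally coincide with 53BP1. Use premature chromosome condensation, which works without the test cells dividing. Mix recovered cells with mitotic HeLa cells at five to one, fuse in 50% polyethylene glycol, and hold at 37 °C with demecolcine for an hour. Spread, stain with Giemsa and count fragments.

Where the readouts agree, foci will serve for later work on these lines under this treatment. Where tails persist without foci, treat the line as unrepaired, and keep the two variants that the physical measurements rank worst.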